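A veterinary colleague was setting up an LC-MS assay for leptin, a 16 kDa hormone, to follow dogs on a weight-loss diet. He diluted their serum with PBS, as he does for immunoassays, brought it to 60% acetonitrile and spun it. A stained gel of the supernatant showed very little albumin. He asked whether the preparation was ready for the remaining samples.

The PBS should be replaced with pure water. Added salt makes small proteins precipitate at lower acetonitrile percentages, so leptin may have left with the albumin, and a clean gel would not show that loss. He should mix one volume of serum with one of water and three of acetonitrile, then sonicate, spin and keep the supernatant. This preserves the 60% needed to clear albumin, whereas retreating to 50% would leave more behind. Canine leptin's behaviour here is unconfirmed, so he should immunoblot both pellet and supernatant before proceeding.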